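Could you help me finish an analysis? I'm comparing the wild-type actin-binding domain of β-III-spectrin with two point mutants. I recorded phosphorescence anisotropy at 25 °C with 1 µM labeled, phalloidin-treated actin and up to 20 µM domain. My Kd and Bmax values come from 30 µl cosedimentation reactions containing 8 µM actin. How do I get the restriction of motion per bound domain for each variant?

Cosedimentation constants are apparent values, dependable only where you have tested them. At lower actin, a variant may bind perhaps half what they predict, halving its apparent potency, while another stays on target. Depletion correction, though necessary, won't repair that.

Repeat all three binding series up to 20 µM with 1 µM actin in 240 µl, keeping your optical buffer, dye, phalloidin and 25 °C. Plot restriction against the resulting bound domain per protomer. Support for this concern is sparse, so compare each new curve with its prediction before extrapolating again.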